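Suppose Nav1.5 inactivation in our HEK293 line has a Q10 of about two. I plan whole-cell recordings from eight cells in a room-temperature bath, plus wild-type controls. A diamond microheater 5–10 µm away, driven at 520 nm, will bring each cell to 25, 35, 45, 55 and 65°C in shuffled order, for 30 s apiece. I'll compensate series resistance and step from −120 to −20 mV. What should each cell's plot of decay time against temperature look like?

Let's draw the ideal line first. If we take roughly 1 ms at 25°C, a Q10 of two gives 0.5, 0.25, 0.125 and 0.06 ms at the higher settings. Now suppose our plots come out wrong although the thermometer and wild-type traces looked fine. What could we have missed?

Leftover heat is unlikely, because a region this small cools mostly within milliseconds. Leftover damage is much more likely. Thirty seconds at 55°C, and especially at 65°C, is long enough to denature proteins, make the membrane leaky and ruin a seal, and even 45°C is stressful. The thermometer cannot see that, and wild-type cells may reveal leak but cannot report damage to Nav1.5. Shuffling assumes that each exposure is reversible, so here it carries the injury into the cooler readings. Only one order in ten puts both hottest steps last, and four in ten begin with one. We would therefore expect about seven of our eight cells to have at least one cooler point compromised.

We also run out of recording speed. Decays of 60–125 µs approach the combined limits of clamp settling, filtering and the capacitive transient, so even surviving channels would tend to give an artificially flat hot end.

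We should therefore not expect a clean five-point exponential from each cell. Points taken before severe heating should roughly halve from 25 to 35°C and perhaps again by 45°C. From the first 55 or 65°C pulse onward, we will probably get erratic values, unfittable currents or a lost recording, even at cooler settings. To measure the Q10, we should shuffle brief pulses within about 22–40°C and return to baseline between them, checking recovery of amplitude, decay, leak and access resistance. Any hotter steps belong at the end, treated as tests of damage.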